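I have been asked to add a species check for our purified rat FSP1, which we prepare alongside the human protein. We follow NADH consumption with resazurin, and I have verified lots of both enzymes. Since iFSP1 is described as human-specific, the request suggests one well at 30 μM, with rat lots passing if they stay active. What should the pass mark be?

I must first titrate iFSP1 against both verified lots in this assay, at fixed substrate concentrations. Its specificity holds in cells, but purified mouse FSP1 can be inhibited, with an IC50 near 13 μM against 0.33 μM for human. Rat might behave similarly, so demanding resistance at 30 μM could fail good protein. If my curves separate, I will test at √(IC50 human × IC50 rat) and set pass marks from repeated reference runs. That dose is about 2 μM for mouse, but I cannot assume it suits rat.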